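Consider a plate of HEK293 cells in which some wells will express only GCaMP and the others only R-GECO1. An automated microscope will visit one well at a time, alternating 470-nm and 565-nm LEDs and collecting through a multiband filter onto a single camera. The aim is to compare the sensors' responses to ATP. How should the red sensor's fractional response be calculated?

Calculate ordinary background-subtracted ΔF/F from the 565-nm frames.

Each such frame records F = R + kG + B, where R is red fluorescence, G is green sensor brightness, k is the fraction appearing under this LED, and B is background. Subtracting B gives a fractional change of (ΔR + kΔG)/(R0 + kG0).

When both sensors share a field, a 425-nm LED peak leaking through the excitation filter might raise k enough to distort this ratio. These red wells contain no GCaMP, so G = 0 whatever k is. The expression reduces to ΔR/R0, which you should report directly.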